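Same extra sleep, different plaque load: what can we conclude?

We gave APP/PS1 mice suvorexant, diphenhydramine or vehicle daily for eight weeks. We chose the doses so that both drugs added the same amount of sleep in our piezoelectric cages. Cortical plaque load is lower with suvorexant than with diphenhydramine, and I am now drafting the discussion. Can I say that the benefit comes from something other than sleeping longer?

Most people would subtract vehicle, see equal gains and dismiss duration. But piezo sensors read stillness and regular breathing as sleep, so a sedating antihistamine can inflate the score while the mouse stays awake. Vehicle subtraction leaves that drug-specific error intact.

Record EEG/EMG in a subset under all three treatments, at your doses and dosing time. Compare the drugs directly on total and NREM sleep, accepting a match only if the confidence intervals exclude differences that are substantial relative to the gain. Until then, longer sleep could still explain your plaques.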